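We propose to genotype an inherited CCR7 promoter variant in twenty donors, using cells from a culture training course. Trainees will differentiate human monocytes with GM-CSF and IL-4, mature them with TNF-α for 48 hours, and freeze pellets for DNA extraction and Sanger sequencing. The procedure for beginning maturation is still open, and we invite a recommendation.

Consecutive treatments in one vessel raise the possibility that the earlier agent will persist and counteract the later. That may well happen here. Even 1 ng/mL of IL-4 reduces CCR7 expression during TNF-α maturation, so a migration or T cell study would need thorough washes, followed by GM-CSF and TNF-α alone.

To mislead you, however, the effect must reach the quantity measured. You are reading an inherited sequence, which is the same however strongly the gene is expressed. Poorly matured cells will give the correct genotype. I recommend simply adding TNF-α at 20 ng/mL to the cultures as they stand, and pelleting them two days later.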